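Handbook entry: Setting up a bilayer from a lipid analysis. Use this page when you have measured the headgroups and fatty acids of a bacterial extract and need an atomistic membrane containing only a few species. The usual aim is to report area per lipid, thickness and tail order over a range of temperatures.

1. Pool all chains into saturated, unsaturated and cyclopropanated classes. Include rare ones, because together they shift the totals.
2. Fit these totals alongside the headgroups. Calculate each as Σxᵢnᵢ/ΣxᵢNᵢ, with xᵢ the mole fraction, nᵢ the chains in that class and Nᵢ all chains on the lipid.
3. Give one species two kinked tails if necessary. Palmitoyl at every sn-1 position locks saturation at half, which may cause gelling in the cold.
4. Use 18:1 Δ9 where the native chain is Δ11, and keep cyclopropanes at 9,10. Dominant native chains can pack too neatly without their minor neighbors, and central kinks compensate.
5. Run the full composition as a reference at several temperatures, with microsecond replicates at the coldest. This advice derives from CHARMM36 E. coli models, and experience elsewhere is mixed.
6. Compare area, thickness and trans dihedral fraction in both value and slope, since a bend on cooling reveals ordering.
7. Keep the full composition for permeability, compressibility and lipid sorting, because the correction restores only structure. In Martini 3, it overshoots the area.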